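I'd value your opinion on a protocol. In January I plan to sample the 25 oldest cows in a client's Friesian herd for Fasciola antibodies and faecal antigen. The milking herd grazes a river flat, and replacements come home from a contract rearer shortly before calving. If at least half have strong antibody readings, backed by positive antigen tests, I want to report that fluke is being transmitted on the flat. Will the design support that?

Add a group of cows that are seronegative before turnout and see whether they convert. Your January samples cannot support the claim. Antigen in an untreated cow indicates live flukes, whenever they arrived, and both antigen and strong antibody readings occur in cows that no longer graze. Flukes acquired as heifers probably persist for years without treatment, so your positives could date from the rearer's land.

First obtain grazing and dosing histories for each age group, including the rearing years and dry periods. In spring, enrol as many untreated, seronegative cows as possible, since a few could miss light transmission. Include some that will use any dry-cow pasture, and ask the rearer to have heifers tested too. Retest the negatives about four weeks after housing.

If the cows all stay negative, report low risk on their grazing that season, with earlier infection the likelier explanation for the old positives. If some convert, report adult transmission, and name the flat once you have excluded dry-period grazing, fresh forage and other exposures.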